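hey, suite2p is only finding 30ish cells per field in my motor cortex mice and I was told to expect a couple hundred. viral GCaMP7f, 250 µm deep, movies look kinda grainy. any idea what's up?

My best bet is that the movies are too noisy for your detection settings. Compare the ROIs with the registered mean and max images: lots of visible but unmarked cells means detection, blur means motion, and few visible cells means imaging or expression.

1. Detection settings. Check the "not cell" pile first, since the classifier may be rejecting real neurons. Set fs to your per-plane frame rate and tau to about 0.7, and match diameter or spatial_scale to your somata. Lower threshold_scaling from 1 to 0.7, then 0.5, and turn on denoising.

2. Too few photons. Use 920 to 940 nm and roughly 40 to 80 mW after the objective. Check for bubbles, leaking room light and a cloudy window. If 150 µm looks much better, image shallower.

3. Motion. Play the registered movie. If it jitters, use nonrigid registration and set smooth_sigma_time to 1.

4. Weak expression. Dim cells can look silent because their small transients are lost in noise. Allow three to four weeks and image near the injection site.

5. Little activity. Default detection needs cells to fire, so record 10 to 15 minutes with the mouse awake and moving.

Tune on one movie, checking that added ROIs have real transients. If visible cells are still missed, try Cellpose detection through anatomical_only. Also check your zoom, as a couple hundred cells usually needs a field around 500 µm wide.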